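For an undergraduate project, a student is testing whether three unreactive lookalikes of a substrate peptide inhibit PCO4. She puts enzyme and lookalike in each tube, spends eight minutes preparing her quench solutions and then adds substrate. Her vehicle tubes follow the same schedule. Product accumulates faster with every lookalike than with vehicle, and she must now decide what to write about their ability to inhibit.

Can she rule out inhibition?

No. Preincubation with an unreactive mimic can speed PCO4 several-fold, making even an inhibitor resemble an activator.

Why doesn't her control account for this?

Its enzyme waits equally long but never meets a mimic, so it receives no such boost.

What should she do next?

She should add lookalike and substrate together, testing preincubation separately. For each order, she divides the initial rate by its vehicle rate. A simultaneous-addition ratio below one, beyond control scatter, indicates inhibition, which she confirms by dose-response in that order.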